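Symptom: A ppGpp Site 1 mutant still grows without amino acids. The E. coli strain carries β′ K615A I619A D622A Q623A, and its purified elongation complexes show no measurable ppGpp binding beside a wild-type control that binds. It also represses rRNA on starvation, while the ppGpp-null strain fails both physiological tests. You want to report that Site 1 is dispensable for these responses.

A normal phenotype argues against a site's importance only when the site is really disabled. Doubt arises with alleles such as β′ R362A R417A K615A plus ωΔ2–5, which retain most of the guanine pocket and may still bind. Here, base recognition has been removed and loss of binding is already established, so the ordinary reading stands. Report that Site 1 is not required for either response under your conditions, and show both control strains. This is the expected outcome, since these starvation responses depend mainly on Site 2.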